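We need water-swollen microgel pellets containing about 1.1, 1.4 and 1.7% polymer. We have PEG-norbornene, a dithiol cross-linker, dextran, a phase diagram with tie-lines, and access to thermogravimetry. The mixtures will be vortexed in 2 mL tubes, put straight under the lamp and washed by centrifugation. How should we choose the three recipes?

Your diagram tells you where separation finishes, but your procedure stops everything just after mixing. Anything arrested that early may resemble the average of its ingredients more than either final phase.

Here the vortex seems to partly merge the phases before light gels the PEG. Recipes picked by PEG-rich endpoint could therefore give indistinguishable pellets, or put them in the wrong order.

Choose by overall PEG, which pellet polymer content follows roughly linearly. Start with 2.2, 3.5 and 5.3 wt%, which should about span your targets. Use the diagram to keep each well within the two-phase region, with the dextran-rich phase in excess. Keep the delay before curing short and constant, as prolonged standing can raise the polymer content. Wash, swell and pack the pellets identically, then divide the mass lost at about 350–425 °C by the wet mass. Fit a straight line against overall PEG, allowing an intercept, and read off your three recipes.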